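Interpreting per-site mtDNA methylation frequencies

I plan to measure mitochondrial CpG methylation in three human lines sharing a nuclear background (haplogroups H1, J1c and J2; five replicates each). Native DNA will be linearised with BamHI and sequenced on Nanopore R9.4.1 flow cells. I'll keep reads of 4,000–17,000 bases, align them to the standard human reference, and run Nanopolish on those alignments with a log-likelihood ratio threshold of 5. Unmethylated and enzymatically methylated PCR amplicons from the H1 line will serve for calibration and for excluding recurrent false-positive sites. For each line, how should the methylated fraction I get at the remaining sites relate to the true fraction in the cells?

The important detail is that all three lines are aligned to the standard reference, which belongs to haplogroup H. Nanopolish compares the measured current with that expected for methylated and unmethylated versions of the reference sequence. Because several neighbouring bases shape the current, a variant in or near a CpG can make unmethylated DNA fit the methylated model better.

H1 differs from the reference at relatively few positions, and your amplicons share those differences, so the resulting false positives will be excluded. J1c and J2 each differ at roughly thirty positions, mostly absent from that control. A homoplasmic variant affects every read, so the error will recur across replicates and can pass your threshold. Since true mitochondrial CpG methylation is very low, even a few such sites could dominate the comparison.

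Expect H1 to lie near the true fraction, within a small error background, but J1c and J2 to show spuriously high values at some variant-adjacent sites, mimicking a haplogroup effect. Realign each line to its own consensus, repeat the calling, and include unmethylated amplicons from every line.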